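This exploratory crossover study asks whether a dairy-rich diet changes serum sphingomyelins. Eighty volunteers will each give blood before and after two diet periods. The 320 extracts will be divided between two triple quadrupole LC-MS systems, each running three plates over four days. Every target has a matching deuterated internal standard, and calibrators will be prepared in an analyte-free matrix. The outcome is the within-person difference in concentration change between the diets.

**Calibration.** Each plate will carry a complete standard series, evenly spaced in the queue. Every injection will be quantified from the acceptable series closest in time on its own instrument. One curve per instrument is insufficient because analyte-to-standard ratios can shift over days despite matched labelling. Results would then be scaled by roughly the current slope divided by the original slope, which could obscure a dietary effect.

**Layout.** Each volunteer's samples will share a plate, in random order. Six pooled quality controls will be spread through each plate.

**Calculation.** Series will be fitted individually as ratio = intercept + slope × concentration, weighted by 1/concentration. Acceptance requires r² above 0.99 and six or more standards within 25% of nominal. Concentration equals (ratio − intercept)/slope.

**Verification.** Because the cause and direction of such drift are unsettled, slopes and control concentrations will be plotted over time for each instrument. Control precision will be reported under both single-curve and nearest-curve calibration. Corrected controls must show no trend or steps, with a coefficient of variation within 25%.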